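How can a drug hide the very journey you added it to reveal? People use bafilomycin to stop lysosomes digesting a protein, hoping to catch it there. But the pump it blocks also acidifies the Golgi, and after long treatment the protein can sit there instead, probably unable to leave. You underestimate delivery to lysosomes, because your tool acted in two places and you interpreted only one.

Now take a signalling problem.

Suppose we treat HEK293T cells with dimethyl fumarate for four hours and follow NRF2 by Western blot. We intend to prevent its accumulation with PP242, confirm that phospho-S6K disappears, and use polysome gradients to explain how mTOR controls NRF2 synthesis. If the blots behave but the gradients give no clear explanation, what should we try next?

Notice that we went looking for a mechanism on the word of a single reagent. Confirming that it hit its target doesn't tell us what else it hit, and any second action gets folded into our answer. PP242 is our bafilomycin, though the error would run the other way: we'd overestimate mTOR's part, and keep refining gradients to explain a dependence that isn't there.

So go back a step. In these cells PP242 can block induction even though Torin1, rapamycin and starvation don't. That is probably an off-target effect, with the culprit unknown. Yes, NRF2 turns over quickly, but that needn't make it dependent on mTORC1. Not every lab sees the same thing, so run all four beside vehicle, with and without your activator. Begin with 250 nM Torin1, and bring PP242 to the same suppression of phospho-S6K and phospho-4E-BP1. If PP242 alone blocks induction, report it as probably off-target. If Torin1 blocks it too, confirm mTOR's role genetically before returning to the gradients.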